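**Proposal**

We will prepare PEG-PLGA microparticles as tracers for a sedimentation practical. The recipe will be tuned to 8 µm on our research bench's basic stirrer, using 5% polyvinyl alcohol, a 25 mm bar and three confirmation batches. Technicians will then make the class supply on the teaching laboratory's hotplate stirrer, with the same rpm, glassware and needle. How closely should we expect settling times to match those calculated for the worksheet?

**Review**

Precision will be established on one apparatus and then relied upon with another. Such estimates tend to be optimistic, because the repeats never sampled the thing that later changes. Dates for evolutionary lineages suffer in this way: resampling one sequence alignment gives a tight interval, which a differently processed alignment can fall far outside.

Your confirmation batches are the resamples, and the research stirrer is the alignment. The class supply could miss 8 µm in either direction by much more than their spread. Since settling speed scales with diameter squared, particles a third larger would fall nearly 80% faster, and students would doubt sound measurements.

A diameter shift of that size is possible between stirrer models at the same nominal speed, probably because they deliver different agitation. The evidence is too limited to predict your pair, and an inverse-speed estimate cannot bound the difference. Please treat the transfer as an experimental change. Repeat the reference recipe on the teaching stirrer, with three independent batches and at least 200 measured particles. Adjust the speed there if necessary, then reserve that stirrer for the whole class supply.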